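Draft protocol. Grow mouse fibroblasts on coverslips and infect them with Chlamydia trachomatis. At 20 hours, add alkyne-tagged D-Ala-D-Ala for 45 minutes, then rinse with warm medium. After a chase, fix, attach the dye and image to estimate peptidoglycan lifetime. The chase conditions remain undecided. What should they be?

Comments. A pool's size reveals one flux only if the other is accounted for. Cytochrome c released by microglial mitochondria, for instance, is undercounted in the cytosol, probably because it is also being shed in vesicles. Your pool is wall label, and uncounted entry would inflate its lifetime.

Rinsed Chlamydia continues incorporating leftover probe, despite excess unlabelled dipeptide, and this masks fast turnover.

1. Confirm that the reversible MreB inhibitor MP265, at 125 µM, prevents labelling.
2. Chase with inhibitor or vehicle, fixing at 0, 5, 15, 30, 45 and 60 minutes. Counterstain to exclude bacterial loss.
3. Fit integrated fluorescence per inclusion, reporting decay during synthesis arrest.
4. Release additional wells after one hour into probe-free medium, and check for returning label 30 and 60 minutes later.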